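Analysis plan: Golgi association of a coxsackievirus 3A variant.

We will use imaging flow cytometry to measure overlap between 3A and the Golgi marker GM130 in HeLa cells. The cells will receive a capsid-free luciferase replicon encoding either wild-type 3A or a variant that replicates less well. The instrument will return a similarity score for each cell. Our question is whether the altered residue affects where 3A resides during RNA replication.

The deciding comparison will be between the variant and unrelated replicons that are just as impaired. A difference from wild type might simply reflect less replication or less 3A, and collecting more cells would not resolve that ambiguity.

The precedent comes from hepatitis C in Huh7 cells. In one isolate, and possibly others, NS5A S225A is perinuclear while P315A remains spread out despite similar losses in titer and protein. Some other NS5A mutants cluster from plasmids but not in replicons, which makes plasmid expression an unsafe sole test. Those patterns are not uniform across laboratories, and whether 3A behaves similarly will be determined here.

1. We will seek two existing mutants with documented RNA replication defects outside 3A, because nearby changes could share the variant's phenotype.
2. At the harvest time, we will measure luciferase above a nonreplicating baseline and quantify 3A by Western blot. Controls must match the variant on both before any overlap is analyzed. The interpretation depends chiefly on this requirement.
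3. Wild type, variant and controls will be stained together and acquired with the same settings in three independent experiments.
4. An analyst using coded files will gate single, focused cells and draw a random sample within a shared range of total 3A fluorescence.
5. Overlap, 3A intensity and GM130 intensity will be reported separately, so that dimming is not read as movement. Each experiment will count as one replicate.
6. Any plasmid result, whether it shows a shift or none, will be checked against the replicon data.

Should a matched control also change its overlap, we will leave specificity open, add a further control and run plasmid expression alongside wild type. We will conclude that the residue affects 3A location if the variant reproducibly departs from wild type and neither control does.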